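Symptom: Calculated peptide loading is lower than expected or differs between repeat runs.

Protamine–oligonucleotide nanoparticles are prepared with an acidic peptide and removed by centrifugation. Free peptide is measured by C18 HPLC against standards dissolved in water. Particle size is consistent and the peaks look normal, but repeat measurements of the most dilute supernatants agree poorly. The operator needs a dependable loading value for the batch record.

Likely cause: Some peptide stays in the system and appears in the next injection, particularly from concentrated solutions containing little protamine. Losses from standards flatten the calibration and lower the apparent loading. Carry-over also inflates dilute samples that follow concentrated ones. Even ramping to 98% acetonitrile may fail to stop it.

Diagnosis: Run the highest standard with and without protamine, placing a protamine-only blank after each. Peptide appearing only in the blank after the unspiked standard points to this cause.

Remedy:

1. Remove the particles before adding anything, to avoid shifting the binding.
2. Add 10 µL of 1.5 mg/mL protamine to 190 µL of every standard and supernatant, including those already containing some.
3. Check for clarity and for separation of protamine from peptide.
4. Recalibrate using pre-spike concentrations, and repeat the blank test.

If the problem persists: The 75 µg/mL addition is a starting value drawn from a single peptide. Increase it if carry-over remains or further protamine still enlarges the peak. For cloudiness, try acidifying the standards and separated supernatants before spiking, then revalidate. Do not use a spike that precipitates or coelutes with the peptide.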